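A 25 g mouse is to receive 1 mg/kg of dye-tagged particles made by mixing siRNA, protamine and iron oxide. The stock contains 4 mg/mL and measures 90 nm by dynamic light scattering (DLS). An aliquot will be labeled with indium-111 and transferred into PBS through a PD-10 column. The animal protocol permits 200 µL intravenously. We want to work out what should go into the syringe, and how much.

Begin with what keeps these particles apart. Their surface charges repel, but the salt in PBS screens that repulsion, and contact with resin may encourage sticking. The purification can therefore produce aggregates around a micron across.

The column separates large things from small molecules, so aggregates that emerge travel with the good particles. Both carry indium, so radiochemical purity cannot distinguish them. Lung capillaries, however, can trap the aggregates. The pool thus needs a second separation, with a cutoff between 90 nm and a micron.

That separation costs less than DLS suggests. Large particles scatter disproportionately, so their share of the signal is no measure of their mass. Expect to lose around 20%. Since the column dilutes and the membrane removes material, concentration must be measured last. The procedure follows:

1. Condition the column with about 25 mL PBS, apply the sample, and elute in roughly 0.2 mL portions.
2. Pool about 1 mL where fluorescence and radioactivity peak together.
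3. Filter through sterile 0.22 µm PVDF.
4. Determine the filtrate's activity per milliliter and its concentration C, using standards of the same particles.
5. Calculate V = dose × body mass ÷ C.

If C were 0.2 mg/mL, V would be 1 × 0.025 ÷ 0.2 = 0.125 mL, within the limit. Using the stock concentration would deliver only a twentieth of the dose. Confirm that V carries sufficient activity, and check purity by thin-layer chromatography.

The argument requires particles well below the pore size, so use the least chelator that labels efficiently. It also rests on one platform, with the lung benefit inferred. Test it first with nonradioactive indium, measuring recovery and sizing after labeling, desalting and filtration. Require one final population, polydispersity below about 0.3, and free siRNA on agarose only after heparin treatment.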